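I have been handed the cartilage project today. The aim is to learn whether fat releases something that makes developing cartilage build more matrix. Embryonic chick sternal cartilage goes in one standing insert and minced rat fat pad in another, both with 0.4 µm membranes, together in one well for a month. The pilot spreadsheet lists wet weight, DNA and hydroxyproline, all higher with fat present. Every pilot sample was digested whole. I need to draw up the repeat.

All three readouts would also rise if rat cells settled on the cartilage. Fat contains motile stromal cells, and fibroblasts can turn up in an adjacent standing insert in about three weeks despite the fine membrane. The route is unknown, though the floor is shared. That knowledge rests on microscopy of a different tissue, and findings differ between labs, so I need to see whether it happens here.

The essential job is to establish which species I am weighing. I will choose a rat-specific DNA assay and an in situ probe before starting, with fat as the positive control and unexposed cartilage as the negative. A dye would dilute over the month. Spindle shape and collagen I would be useless, since the cartilage's own perichondrium could supply both.

I will set up fat beside empty inserts, along with cell-free controls containing any gel we use. Cells in an empty insert would demonstrate crossover. Their absence would not clear the real wells, because cartilage might attract them.

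Each week I will examine floors, insert walls and cartilage, recording whether extra growth begins before any cells arrive. If the membranes obscure the view, I will fix spare wells at weeks two and three.

At harvest I will photograph each piece before moving or washing it, then stain nuclei on the floor and both sides of the membranes. I will test the cartilage for rat material with its outer layer left on. Only then will I interpret weight, DNA or hydroxyproline.

My summary will give the proportion of wells with crossover and the effect with and without them. If any are positive, I will try fresh plates at each feed and test again.

A parallel group will get filtered fat-conditioned medium. A gain there would support a soluble signal, while no gain could mean unstable factors or a need for two-way exchange. For the pilot, I can only say that co-culture raised the readings and contact was not excluded.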